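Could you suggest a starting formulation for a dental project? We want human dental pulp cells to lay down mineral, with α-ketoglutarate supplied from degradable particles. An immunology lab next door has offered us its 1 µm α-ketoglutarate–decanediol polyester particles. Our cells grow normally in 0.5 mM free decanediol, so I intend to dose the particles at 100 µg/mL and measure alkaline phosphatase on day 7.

Start with a 1,8-octanediol polyester, made from equimolar monomers at 120 °C under vacuum for 36 hours. The diol can reverse the outcome: decanediol particles suppress osteoblast differentiation and heighten stimulated macrophages' inflammation, while octanediol particles favor differentiation.

Your dose releases at most 100/284, or 0.35 mM, decanediol, but that may falsely reassure you, possibly because engulfed particles concentrate it inside cells. Evidence covers only two diols and may not transfer to pulp, so compare both finished formulations against untreated, diol-only and size-matched PLGA controls, measuring alkaline phosphatase and mineral.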